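When a drug changes something, how do you know which of its actions was responsible? Neuroscientists use S0859 to inhibit bicarbonate transporters, yet at a working dose it can also shut down responses to the transmitter GABA. Altered firing may then be blamed on the transporters. Solvent controls won't expose this kind of mistake, because leaving out a drug removes all its actions together.

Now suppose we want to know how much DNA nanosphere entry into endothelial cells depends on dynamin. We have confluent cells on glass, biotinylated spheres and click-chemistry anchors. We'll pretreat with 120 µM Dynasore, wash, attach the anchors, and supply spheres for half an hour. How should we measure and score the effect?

Notice that we're again asking one compound to single out one process. Anything else it disturbs on the way to our readout gets entered under the same heading. Dynamin is our transporter, and sticking to the membrane is our GABA response. Fewer spheres attached means fewer available to enter, so dynamin would look too important.

You might think a chemical anchor protects you. It doesn't. In these cells, pretreatment with endocytosis inhibitors reduces surface binding along with uptake, and we don't know why. So plan on two falling signals. After fixing, saturate the outside spheres with one colour of streptavidin, then permeabilise and label the inside ones with another. Express each as a fraction of its own vehicle control. Uptake isn't proportional to binding, so also vary the sphere dose in vehicle-treated cells and plot inside against outside. Claim impaired entry only if your Dynasore cells lie below that curve.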